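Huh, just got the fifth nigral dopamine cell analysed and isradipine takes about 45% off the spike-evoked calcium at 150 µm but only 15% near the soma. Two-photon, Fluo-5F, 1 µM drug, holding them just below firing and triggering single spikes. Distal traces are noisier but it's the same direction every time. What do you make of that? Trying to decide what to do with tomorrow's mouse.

My best bet is that L-type channels really do carry more of the spike-evoked calcium distally. Five cells agreeing is encouraging, but thin dendrites also fill later and suffer photodamage sooner, which could give the same pattern. I'd spend tomorrow's mouse on vehicle time controls, with matched DMSO, timing and laser exposure.

Allow 30 minutes for filling, check that the distal red signal has plateaued if you have Alexa 594 in the pipette, and alternate between sites. Average about ten sweeps at each, keeping the pre-spike voltage matched. If vehicle leaves both stable, add isradipine to the same cell. If the distal signal fades anyway, load longer and scan less before collecting more drug data. Use clean tubing, since isradipine sticks.

Tonight, compare the absolute losses in ΔG/R, because a similar L-type signal at both sites looks proportionally smaller wherever other channels add more. Check resting green too, as blocking subthreshold L-type entry can lower it and distort ΔF/F. Also look for all-or-none distal failures, which would suggest impaired backpropagation, and note which dendrite carries the axon.

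If the controls hold, add a site at about 75 µm in later cells to see whether the effect is graded. Call it the isradipine-sensitive fraction, since 1 µM blocks both Cav1.2 and Cav1.3 and may leave some Cav1.3 unblocked. A blocker can also reshape the dendritic spike, changing entry through other channels even when the somatic spike looks stable. This varies between cell types and may not happen in yours, so before claiming an L-type gradient, compare spike height and width at both sites before and after isradipine, by dendritic patching or voltage imaging.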